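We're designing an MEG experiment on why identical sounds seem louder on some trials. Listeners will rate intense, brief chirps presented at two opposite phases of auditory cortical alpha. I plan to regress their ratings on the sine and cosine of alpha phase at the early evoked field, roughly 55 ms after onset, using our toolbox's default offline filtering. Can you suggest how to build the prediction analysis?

The customary zero-phase filter and Hilbert transform would build your predictor partly from activity after 55 ms, which may itself track loudness. In frontal EEG, this approach places loud-sound conditions correctly at opposite phases at onset, then nearly together around 60 ms, while causal analysis preserves most of the separation. The evoked response may be spreading backward in the filter, or alpha may be resetting faster than the causal estimate follows.

Your MEG sources could behave differently, so compare condition means under both methods at onset and 55 ms before fitting. To get causal phase, end an unfiltered segment at the relevant sample and take its Fourier transform. Discard negative frequencies, double positive ones, and apply the complex response of a causal filter passing 0.75 to 1.25 times individual alpha frequency. Invert and keep the endpoint's angle.

Retain listeners whose onset targeting is good, even if their later phases converge. Fit and cross-validate one rating model per estimator, publish both without designating a true phase, and describe any effect confined to one as method-dependent.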